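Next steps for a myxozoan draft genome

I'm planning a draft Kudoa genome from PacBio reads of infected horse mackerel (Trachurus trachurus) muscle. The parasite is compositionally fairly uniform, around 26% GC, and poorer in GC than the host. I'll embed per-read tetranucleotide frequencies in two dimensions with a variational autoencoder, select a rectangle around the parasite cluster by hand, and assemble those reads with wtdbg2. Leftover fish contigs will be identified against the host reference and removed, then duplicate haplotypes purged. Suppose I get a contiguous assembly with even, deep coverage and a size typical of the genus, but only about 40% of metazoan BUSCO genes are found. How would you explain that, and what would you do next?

BUSCO searches for genes conserved in single copy across a reference set of animals, so a gene scores as missing whether it is unassembled, truly lost or too divergent to recognise. Myxozoans have highly reduced, fast-evolving genomes, and even good assemblies score poorly against the metazoan set. About 40% is therefore what I would expect from a largely complete Kudoa genome.

Could the hand-drawn rectangle have excluded the missing genes? Tetranucleotide frequencies are averaged over reads many kilobases long, and this parasite is uniform and distinct from its host, so ordinary gene-bearing reads should cluster together. Losing enough to explain that score would leave a small, fragmented assembly, with coverage tapering where reads were excluded. Your contiguity, even depth and typical size argue against that. A few atypical sequences, such as the rDNA array, might fall outside, but they would barely affect BUSCO.

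Next, run the same BUSCO version and lineage set on other myxozoan assemblies, especially Kudoa, and compare which genes are missing. I would expect extensive overlap. Polish the wtdbg2 consensus if you have not already, then mask repeats and annotate with a predictor trained on this genome, using myxozoan proteins and any available RNA-seq. Rerunning BUSCO on the predicted proteins may recover some divergent genes. Report the score alongside those of its relatives, with assembly size, N50 and coverage, and proceed with the draft.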